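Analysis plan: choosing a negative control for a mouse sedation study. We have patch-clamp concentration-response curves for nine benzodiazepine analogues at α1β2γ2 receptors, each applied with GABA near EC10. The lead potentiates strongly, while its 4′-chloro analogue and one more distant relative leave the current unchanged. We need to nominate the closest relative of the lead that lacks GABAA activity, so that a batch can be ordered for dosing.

Flat curves arise from no binding, silent binding, or benzodiazepine-site potentiation offset by inhibition elsewhere. A 4′ halogen suggests the last, although evidence is limited. Before nominating either candidate, we will record 1–3000 nM curves with and without 3 µM flumazenil, which blocks that site. We will calculate I(GABA + flumazenil + compound) / I(GABA + flumazenil), corrected against time-matched controls, across at least four independent experiments. A concentration-dependent fall, with the plateau's confidence interval excluding 1, disqualifies the candidate. Candidates flat under both conditions will proceed to diazepam competition to test for silent binding.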